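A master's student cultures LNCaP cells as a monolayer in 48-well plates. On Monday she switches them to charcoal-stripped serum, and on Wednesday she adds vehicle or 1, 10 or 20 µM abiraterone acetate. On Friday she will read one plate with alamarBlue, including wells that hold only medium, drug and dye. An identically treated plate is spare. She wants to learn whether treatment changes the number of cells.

Question 1: What will Friday's reading probably show?

Answer: Fluorescence will probably exceed vehicle, most clearly at 10 and 20 µM, although cell number changes little. The drug appears to boost dye reduction in each cell, so DNA and ATP should be level or slightly lower. Support for this prediction is limited to one laboratory, and she should verify it in her cultures.

Question 2: If the wells without cells stay at background, can she convert fluorescence into cell number?

Answer: No. That shows only that the drug does not reduce the dye by itself. A change in the cells' reducing activity is invisible in those wells.

Question 3: How should she use the spare plate?

Answer: She should measure DNA as her primary result, with ATP in separate wells. She then expresses blank-subtracted values as fractions of stripped-serum vehicle and computes R = relative fluorescence / relative DNA. An R reproducibly greater than one indicates extra reducing activity per unit DNA, and the dye overstates cell number by 100 × (R − 1) percent.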